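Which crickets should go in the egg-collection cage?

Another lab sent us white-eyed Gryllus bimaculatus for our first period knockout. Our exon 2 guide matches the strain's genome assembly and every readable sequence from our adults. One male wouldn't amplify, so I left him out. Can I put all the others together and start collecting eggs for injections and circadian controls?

Keep them apart for now. At least one white-eyed colony has a large period deletion that removes exon 2 and mimics a knockout when homozygous. Its wider distribution is unknown. Carriers give flawless reads from their remaining copy, and the assembly cannot vouch for your individuals.

Admit only crickets whose exon 2 dosage, by validated qPCR against a single-copy autosomal gene, is roughly 1. Carriers give roughly 0.5.

Save that male, too. If exons 2 and 3 keep failing while exon 1 and an unlinked control work, he may lack both copies.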